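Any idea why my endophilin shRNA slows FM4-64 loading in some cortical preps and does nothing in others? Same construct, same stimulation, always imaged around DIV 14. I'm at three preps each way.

My best bet is that knockdown varies between preps, through differences in transduction or virus age. Endophilin also has three partly redundant A isoforms, so a modest amount of remaining protein may be enough. Blot any saved material, or stain sister coverslips, and plot endophilin level against the loading defect across all six preps. If they track, use single-thaw aliquots of one titered batch, infect on a fixed day around DIV 4 to 5, and set a knockdown threshold in advance.

Next comes culture maturity and activity, which can differ considerably at DIV 14 with density and glial content. Check whether the controls differ between your two groups of preps. Fix the plating density and B27 lot, and stimulate in 10 µM CNQX and 50 µM AP5 to suppress recurrent firing.

The assay could also be blurring a consistent, small effect, since dye left on after stimulation lets slow endocytosis catch up. Look at whether the six effect sizes really form two groups. Then compare immediate washout with an extra minute in dye, keeping wash timing exact and measuring only fluorescence that subsequently unloads.

If it still varies with good knockdown, switch to synaptophysin-pHluorin, which helps separate reduced release from slow retrieval. Confirm any defect with a second hairpin or an shRNA-resistant rescue, and keep all six preps in the analysis.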